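When you follow S-nitrosoglutathione (GSNO) decomposition at 334 nm in buffer containing cysteine and about 10 µM or more selenite, absorbance falls and then rises again. At 10 µM, expect a minimum at about five minutes and a plateau by about fifteen. A late endpoint therefore underestimates decomposition and can make a finished reaction look stalled. Record a time course, and use less selenite when you need the extent of decomposition.

The rise comes from secondary products that absorb across roughly 250–600 nm, and subtracting A500 does not cancel their signal. Thiol and selenite form absorbing products even without GSNO. Which products cause the rebound is unknown, and its size must be measured for each mixture.

The rebound occurs with 100 µM GSNO, 200 µM cysteine and 10–100 µM selenite in 100 mM phosphate with 100 µM DTPA, at pH 7.4 and 37 °C. Extent remains readable at 0.5–3 µM selenite, but do not assume that doses between 3 and 10 µM are safe. Homocysteine, glutathione and N-acetylcysteine form absorbing products more slowly and may not always obscure the result.

Before relying on an endpoint with other thiols or conditions, record spectra through that endpoint at your highest selenite dose, with and without GSNO. If A334 − A500 does not rebound and the GSNO-free blank does not rise, that endpoint is acceptable.

1. To measure extent with cysteine, use 0.5–3 µM selenite. The reaction is slower, and the result does not give the extent at higher doses.
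2. Record GSNO alone in a 1 cm cuvette, add selenite and then thiol, and collect full spectra every 30 seconds for 30 minutes.
3. Run controls without selenite and without GSNO. Do not assume that you can subtract the GSNO-free blank, because GSNO may alter product formation.
4. Plot A = A334 − A500 and estimate the fraction decomposed as (A_start − A_min)/A_start. Inspect the spectra for loss of the 334 nm band. If absorbance rebounds, this fraction is a lower bound, because products may already absorb at the minimum.
5. For a workable rate comparison, fit only the falling phase to A(t) = c + a·exp(−bt) and compare b. Overlapping product absorbance may bias the fit.
6. Confirm nitric oxide release as a rise in nitrite over the controls, using the Griess assay. Recovery may be only about 70%, which does not by itself mean that GSNO remains.

By default, measure extent from a time course at low selenite. When you need a higher dose, report decomposition at the minimum as a lower bound, along with its time.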